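A student of feeding would naturally assume that the pause after a rat's meal, divided by meal size, measures satiety. But that ratio sets baseline waiting and leftover food to zero, so small meals tend to look unduly satisfying.

Similarly, a modeller fitting a free energy curve may pin the noise at sampling error alone. With no allowance for the model's own imperfections, the curve turns wiggly to chase the remaining discrepancies. In both, whatever can move pays for whatever was wrongly pinned.

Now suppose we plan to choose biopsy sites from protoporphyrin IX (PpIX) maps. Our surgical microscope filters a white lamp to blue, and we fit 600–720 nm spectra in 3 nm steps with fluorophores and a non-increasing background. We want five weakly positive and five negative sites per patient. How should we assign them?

Here we have pinned the background's direction, and the fluorophore amplitudes can move. Lamp light escapes through the filter, reflects off tissue and can overcome the declining autofluorescence, tilting some pixels upward. Expect inflated uncertainties and probably understated weak PpIX, so some positive sites could enter our negative group.

Allowing more noise, as the modeller should, won't supply a missing slope. Before choosing sites, fit a straight background that may rise or fall at each pixel, with nonnegative PpIX and photoproduct amplitudes. Inspect the residuals on blanks. Then classify a site as positive when its PpIX amplitude exceeds its own 99.99% confidence half-width, and otherwise as undetected.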